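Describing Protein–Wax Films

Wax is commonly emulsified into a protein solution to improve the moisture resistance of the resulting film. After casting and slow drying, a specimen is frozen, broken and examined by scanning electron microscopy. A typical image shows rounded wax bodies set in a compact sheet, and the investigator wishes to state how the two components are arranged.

Such an image mainly records relief and can conceal wax-rich layers at either face. Before reporting dispersion, prepare the film again with wax stained by Sudan III. Inspect cross-sections by differential interference contrast microscopy at about 200× against a lipid-free control, and survey both surfaces by electron microscopy. Always include the underside, even though wax floats. Colored bands together with internal globules indicate partial stratification, whereas stain throughout, supported by the surface findings, indicates dispersion. Evidence for concealed layers is sparse, so test each system.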